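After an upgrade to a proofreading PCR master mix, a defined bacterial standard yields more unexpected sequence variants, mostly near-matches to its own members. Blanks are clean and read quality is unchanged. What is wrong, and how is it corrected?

The likeliest cause is increased chimera formation. Fidelity describes base misincorporation, whereas chimeras form as incomplete products prime on related templates in later cycles, so a more accurate enzyme can make several times more. The hybrids resemble members of the standard and sequence with normal quality.

To check, align the unexpected variants to the reference sequences. Chimeras match one member up to a breakpoint and another after it. Correct this by cutting to the fewest cycles that give enough product, often 20–25, avoiding excess template and lengthening extension. Use the new mix's recommended annealing temperature, and keep indexing to about eight cycles.

If the differences sit within the primer sites, the cause is primer editing, in which the enzyme's exonuclease trims mismatched primer ends and rewrites them. Remove primers completely before denoising, allowing mismatches. Phosphorothioate bonds at the 3′ end prevent editing, although they can reduce amplification of mismatched taxa.

Scattered single substitutions instead suggest polymerase errors or damaged template, so try a fresh aliquot of the standard. Also check against every 16S copy in the reference genomes, since some variants may be real.

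Confirm by running both mixes on the same DNA at 20, 25 and 30 cycles, comparing at equal depth. Count reads at least three bases closer to a two-parent chimera than to any single reference. These should rise with cycle number. If the new mix stays worse, switch back, because denoising removes most base errors but software misses many chimeras between close relatives. Alternatively, test AccuPrime or KAPA HiFi the same way, checking yield too, as rankings may vary with conditions.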